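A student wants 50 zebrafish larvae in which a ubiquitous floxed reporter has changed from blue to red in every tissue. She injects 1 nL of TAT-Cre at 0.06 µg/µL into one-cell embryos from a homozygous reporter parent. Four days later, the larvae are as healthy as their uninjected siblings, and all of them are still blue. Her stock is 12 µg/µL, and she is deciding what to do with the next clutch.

Question 1. Does the result show that her enzyme is inactive?

No. She delivered 60 pg, and even good TAT-Cre does nothing visible at that level. Such amounts are borrowed from mRNA, which is translated over and over. Protein gets no such renewal, which probably explains why it takes about 1 ng.

Question 2. What should she inject next?

She should put 1 nL of 1 µg/µL into the cell, mixing 1 µL of stock with 11 µL of ultrapure water on ice that morning. A cautious rise to 0.5 ng would give mainly mosaics. Overshooting to 2 ng is the better error, although 10 ng causes heavy losses.

Question 3. How many embryos does she need, and how will she recognise success?

About two thirds should be healthy and completely switched, so 100 leave a margin. At four days she should look for uniform red without blue, beside uninjected and mock-injected siblings. Lots and loci may differ, so she should double the dose if healthy mosaics predominate.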